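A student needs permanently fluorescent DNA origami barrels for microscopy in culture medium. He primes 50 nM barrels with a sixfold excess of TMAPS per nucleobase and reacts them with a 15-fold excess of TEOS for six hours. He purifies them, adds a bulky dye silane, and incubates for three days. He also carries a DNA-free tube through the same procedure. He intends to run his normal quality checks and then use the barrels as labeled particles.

**1. Does using both TEOS and a bulky silane call for a change of recipe here?**

It does not. Trouble arises when the two compete while a coating forms. TEOS can then determine the coating's behavior even as the minor ingredient, probably because it builds a network before much of the slower silane is incorporated. That is why a degradable coating made with the disulfide silane BTDS should contain no TEOS. This student purified the barrels before adding the dye silane, so the free TEOS was already gone. The permanent shell it left is what he wants, and he can continue as planned.

**2. Which steps should he follow to finish?**

First, he should remove unreacted dye from the barrels and treat the DNA-free reaction identically. Second, he should run both on a gel and look for fluorescence that travels with the barrels and is missing from that position in the DNA-free lane. This matters because fluorescent silica aggregates can resemble coated origami. Third, he should hold coated and bare barrels in magnesium-free Tris-acetate-EDTA for at least three hours. Fourth, he should confirm by gel or electron microscopy that the coated barrels survive and the bare ones fall apart. If those checks pass, he has protected, fluorescent barrels.

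**3. Can he expect the label to stay attached in culture medium?**

That is a reasonable expectation. Short dye reactions tend to give coatings that shed their label, but his three-day incubation is the appropriate length. Laboratories have not all had the same results with these coatings, so he should verify retention in his own medium. He can incubate an aliquot for the length of an imaging session and check on a gel that the fluorescence still moves with the barrels. He can then begin imaging.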